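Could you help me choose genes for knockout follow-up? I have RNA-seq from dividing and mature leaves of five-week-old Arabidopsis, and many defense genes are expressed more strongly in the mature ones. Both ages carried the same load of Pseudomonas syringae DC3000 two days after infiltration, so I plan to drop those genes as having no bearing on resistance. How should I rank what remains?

Most people would drop them and sort by fold change, but that could discard your best candidates. DC3000 can grow equally despite unequal resistance, probably because coronatine suppresses salicylic acid defenses after entry.

Before ranking, infiltrate both ages with wild type and an existing coronatine-deficient mutant, separately, at OD600 0.0002. Compare 48-hour log counts and test the age × strain interaction. If the mutant alone reaches higher numbers in young leaves, prioritize those defense genes. Other groups have had mixed outcomes, so check across three independent runs before ordering lines.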